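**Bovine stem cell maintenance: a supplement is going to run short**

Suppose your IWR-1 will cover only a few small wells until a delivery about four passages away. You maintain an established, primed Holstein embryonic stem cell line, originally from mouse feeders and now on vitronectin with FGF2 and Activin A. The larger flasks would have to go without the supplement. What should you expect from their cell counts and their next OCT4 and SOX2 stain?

**What to expect.** The flasks may be fine. Under these conditions, such cells can keep growing and retain both markers for four to five passages without IWR-1. On mouse feeders they lose both within that time, but writing off your flasks on that basis could waste good cultures. Not all labs get the same result, so spend the remaining inhibitor on checking your line.

**What to do.**

1. Start with cells adapted to the whole working system: vitronectin and N2B27 containing 1% low-fatty-acid bovine serum albumin, 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1. Freeze a reserve.
2. Seed four matched sets of small wells. Give one the complete medium and one the same medium without IWR-1. Give the other two those same media plus 3 µM CHIR99021, a WNT activator.
3. Maintain them for four to five passages, counting cells at each split.
4. Stain all four together for OCT4 and SOX2.

**How to read it.** Look first at the two sets without CHIR99021, since they show whether your culture needs IWR-1. A fall in growth or in either marker means that it does.

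In the other two sets, expect the markers to disappear only where IWR-1 is absent. If simple withdrawal has done no harm, this pattern confirms that the cells still respond to WNT activation and that your inhibitor is active. An inactive stock would also have made the first two sets look alike.

**What to decide.** If withdrawal harms the cells, restart from the reserve in complete medium when the delivery arrives. If the cultures match, accept the gap for this line, medium and period. Then resume IWR-1, which works for long-term feeder-free expansion, until you have verified long-term stability, karyotype and differentiation capacity without it.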